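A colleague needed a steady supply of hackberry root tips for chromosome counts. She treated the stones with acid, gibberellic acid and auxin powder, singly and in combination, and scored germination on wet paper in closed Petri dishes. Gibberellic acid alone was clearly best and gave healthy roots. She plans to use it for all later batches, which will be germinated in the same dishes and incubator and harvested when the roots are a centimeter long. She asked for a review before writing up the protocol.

Her choice is sound. Dish rankings for stony seed can reverse when the seed is later sown in watered, draining soil, possibly because irrigation removes hormone before enough gets through the stone. In that case, scarification and other apparently useless steps should be kept until the combination has been tested in production containers. Her batches, however, stay in closed dishes until harvest, so the screen already matches her production conditions. She should adopt gibberellic acid alone as planned, and she has no need for a soil test.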